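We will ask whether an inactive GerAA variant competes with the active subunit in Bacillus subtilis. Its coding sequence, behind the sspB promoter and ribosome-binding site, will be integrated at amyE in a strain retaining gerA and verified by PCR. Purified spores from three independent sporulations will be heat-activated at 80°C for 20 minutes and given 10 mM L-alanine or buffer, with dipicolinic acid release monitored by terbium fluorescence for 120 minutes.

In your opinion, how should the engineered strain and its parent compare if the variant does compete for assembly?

Competition experiments of this kind rely on the variant being made in the right place, at the right time, and in excess over a subunit whose partners are limiting. Your system fits well. The sspB promoter is active in the forespore under sigma G, as gerA is, and is much stronger, while GerAB and GerAC remain at native levels. The terbium assay needs spores with intact coats and a normal DPA store, which purified B. subtilis spores should have. The response to L-alanine alone also depends on GerA, so other receptors should not conceal a defect.

One concern is that the variant might not accumulate, since PCR verifies only the integration. That would matter for interpreting a negative result, but a variant that competes, as you suppose, must be present. Another is that excess membrane protein might impair germination nonspecifically. It would have to disrupt spore formation or the shared DPA release machinery substantially to mimic strong competition, which I think less likely than an effect on GerA itself. The same construct carrying wild-type gerAA would test for a dosage effect, and germination with asparagine, glucose, fructose and potassium, which uses GerB and GerK, would test the shared machinery.

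If the variant competes, I expect the engineered spores to release DPA later and more slowly than the parent in L-alanine, probably with a lower total at 120 minutes. The defect could be severe, because the variant should outnumber native GerAA and one inactive subunit may compromise an oligomeric receptor. The parent should release most of its DPA within roughly 30 to 60 minutes, and both strains should stay near baseline in buffer. Normalise to each preparation's boiled total and compare early rates as well as endpoints, since partly inhibited spores may catch up.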